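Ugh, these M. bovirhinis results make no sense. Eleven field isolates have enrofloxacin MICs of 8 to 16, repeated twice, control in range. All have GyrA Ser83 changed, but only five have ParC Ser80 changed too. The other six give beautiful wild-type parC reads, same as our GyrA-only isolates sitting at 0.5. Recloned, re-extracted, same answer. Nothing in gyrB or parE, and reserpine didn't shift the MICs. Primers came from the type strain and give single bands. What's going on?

My best bet is that the six have their Ser80 change in parC′, a divergent homolog that many M. bovirhinis field isolates carry alongside parC. Type strain primers can miss it while ordinary parC reads beautifully. I'd check these in order:

1. Sequence parC′ with its own primers. Find it in field isolate genomes using tblastn with ParC and genetic code 4, expecting roughly 75% protein identity. Span codons 67 to 87 (E. coli numbering), placing primer 3′ ends at flanking differences between the homologs. Run all eleven and your isolates at 0.5. GyrA Ser83 plus a Ser80 change in either homolog predicts low susceptibility. The parC′ link is only an association, so check that it's mutant in the six and wild type or absent at 0.5.

2. The cultures may be mixed, though recloning makes that less likely. A resistant companion such as M. bovis, or a second strain with mismatched primer sites, would set the MIC unseen. Grow the six in enrofloxacin at 2 to 4 µg/mL and extract directly from those cultures. Run your parC PCR, an M. bovis PCR and universal 16S sequencing on that DNA. Another species, or a parC product that fades or turns mutant, points to a mixture. Filter and clone on enrofloxacin agar to recover the resistant member.

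3. The change may be outside what you've examined. Recheck GyrA 87 and ParC 84, then sequence the full genes. Efflux is less likely, although reserpine doesn't inhibit every pump.

If they remain unexplained, or you can't find or amplify parC′, send DNA for whole genome sequencing, alongside one double mutant and one isolate at 0.5. Assemble de novo, ideally with long reads, because mapping to the type strain can discard the very sequence you're missing. Then count the parC copies and check your primer sites against each.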